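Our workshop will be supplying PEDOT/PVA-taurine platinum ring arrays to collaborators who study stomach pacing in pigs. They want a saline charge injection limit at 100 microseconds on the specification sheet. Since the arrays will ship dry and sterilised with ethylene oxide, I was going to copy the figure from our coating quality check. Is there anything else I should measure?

That figure would overstate what your collaborators receive. The injection limit is lower after drying and sterilisation, even though storage capacity initially holds steady.

Take sterilised, aerated arrays from the batch and leave them in buffered saline for 24 hours. Ramp balanced biphasic pulses until the cathodic phase ends at −0.6 V versus Ag/AgCl after deducting access voltage. Multiply that current by 100 microseconds and divide by geometric area. Print this value as the pre-implant saline baseline, with an instruction to recheck polarisation in tissue.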